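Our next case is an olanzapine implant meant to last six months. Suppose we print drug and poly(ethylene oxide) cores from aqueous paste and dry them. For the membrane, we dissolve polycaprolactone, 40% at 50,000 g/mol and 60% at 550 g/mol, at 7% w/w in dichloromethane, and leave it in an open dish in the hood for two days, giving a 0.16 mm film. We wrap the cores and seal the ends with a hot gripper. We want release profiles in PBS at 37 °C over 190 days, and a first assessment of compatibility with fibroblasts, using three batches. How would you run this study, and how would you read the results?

We expect the membrane to control release and be well tolerated. We place replicate implants from each batch, alongside unwrapped cores, in PBS at 37 °C, protected from light. We sample daily at first and then weekly, replacing medium to maintain sink conditions. We measure olanzapine by HPLC, since it can oxidise, and assay the remaining drug at day 190. Near-linear cumulative release indicates membrane control, while a sudden burst suggests a failed seal. We also expose fibroblasts to extracts of membranes, drug-free implants and complete implants, with medium and cytotoxic controls, taking at least 70% viability as acceptable.

Could leftover dichloromethane harm the cells? It would have to remain trapped, but it boils at 40 °C, and polycaprolactone is rubbery at room temperature, so solvent diffuses out of a 0.16 mm film in roughly hours. Two days in an open dish should leave far too little to matter.

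We therefore read the results directly: steady release across three batches, with good viability, supports taking the implant forward.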